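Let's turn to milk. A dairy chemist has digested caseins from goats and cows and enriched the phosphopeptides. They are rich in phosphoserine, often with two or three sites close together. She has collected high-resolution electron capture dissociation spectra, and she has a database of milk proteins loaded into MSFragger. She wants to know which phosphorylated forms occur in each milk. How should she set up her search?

Ask yourselves what her fragments will weigh. If you hit these peptides with HCD at a normalized collision energy of around 35, most of the phosphates would come off. You would then get the most matches by dropping variable phosphate and searching only labile mass offsets, even with three sites on one peptide.

But she used electron capture. That process breaks the backbone while largely leaving side-chain modifications in place. A fragment containing two phosphoserines still carries both phosphates, and those mass shifts are just what she needs to distinguish neighboring sites. She wants a search that predicts them.

So she does the ordinary thing. She selects c and z ions, enters 79.96633 as a variable modification on serine, threonine and tyrosine, and leaves labile mode off. She allows enough phosphates per peptide to cover the casein clusters, say five. She filters to a 1% false discovery rate, scores the site assignments, and looks for cleavages between adjacent candidate residues. Then she can compare her goats with her cows.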